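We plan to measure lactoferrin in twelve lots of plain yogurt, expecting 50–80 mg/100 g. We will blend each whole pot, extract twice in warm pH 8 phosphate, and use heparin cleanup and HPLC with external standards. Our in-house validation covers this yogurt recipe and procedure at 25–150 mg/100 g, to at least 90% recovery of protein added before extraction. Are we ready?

Separated whey might bias sampling, but blending whole pots deals with that. Your samples do pass through steps that your standards skip, and losses there go uncorrected. If a food holds on to lactoferrin, or its calcium impedes capture on heparin, a good lot can look deficient.

That requires poor recovery in the product concerned. Labs' results with plain phosphate are mixed, notably and inexplicably for partially hydrolysed formula, so each product needs a spike check. Your validation is that check, for the same yogurt, procedure and range.

One lab's alternative, pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, is meant for products recovering below about 90%. Yours meets the mark, so run the twelve lots in plain phosphate as planned.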